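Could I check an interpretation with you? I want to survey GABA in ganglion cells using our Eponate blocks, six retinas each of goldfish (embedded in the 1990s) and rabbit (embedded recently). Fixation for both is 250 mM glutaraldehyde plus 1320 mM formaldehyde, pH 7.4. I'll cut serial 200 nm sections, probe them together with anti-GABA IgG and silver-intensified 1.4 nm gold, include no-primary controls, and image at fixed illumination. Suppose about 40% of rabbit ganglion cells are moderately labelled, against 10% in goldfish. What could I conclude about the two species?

Let's start with the blocks, since species and storage time change together. Could the goldfish GABA have faded? We have about 2.5% glutaraldehyde, which links GABA covalently to protein, and those adducts then sit in dry, cured epoxy, with little opportunity to diffuse or react. Each section exposes fresh interior material. To turn 40% into 10%, storage would have to push three quarters of the positive cells below threshold, which is unlikely with this chemistry. We also have a built-in check, because goldfish GABAergic amacrine and H1 horizontal cells should still label strongly.

Next, are we counting the right cells? Displaced amacrine cells are common in the rabbit ganglion cell layer, and including them could inflate our figure substantially. However, they tend to be small and intensely labelled, so following soma size and morphology through the serial sections, at comparable retinal locations, should keep that error well below a thirty-point gap.

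Then we ask what moderate labelling means. The antibody reports GABA content, whatever its source. A ganglion cell could make it, take it up, or receive it through gap junctions from GABAergic amacrine cells.

So we can conclude that, in the regions sampled, about four times as large a fraction of rabbit ganglion cells contains detectable GABA, and we can reasonably read that as a species difference despite the blocks' ages. More extensive amacrine coupling in rabbit is a plausible explanation, but showing that would take tracer coupling or ultrastructure. The labelling alone does not establish that these cells release GABA.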